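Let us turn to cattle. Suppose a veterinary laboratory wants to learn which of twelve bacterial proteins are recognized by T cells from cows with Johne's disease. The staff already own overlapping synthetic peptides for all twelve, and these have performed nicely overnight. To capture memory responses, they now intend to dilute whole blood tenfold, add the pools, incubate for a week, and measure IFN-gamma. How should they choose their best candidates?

They should first change what goes into the wells. A week-long response needs sustained stimulation, and proteases in blood probably break short peptides down too early. A well-recognized antigen can then yield almost nothing, even while the mitogen control looks perfect. Use low-endotoxin recombinant proteins at 5 µg/mL, and save those pools for overnight assays or isolated mononuclear cells. Now, the evidence is preliminary, comes from humans, and differs among laboratories. So try one known antigen in both forms, overnight and for seven days, in infected and unexposed cows before committing.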